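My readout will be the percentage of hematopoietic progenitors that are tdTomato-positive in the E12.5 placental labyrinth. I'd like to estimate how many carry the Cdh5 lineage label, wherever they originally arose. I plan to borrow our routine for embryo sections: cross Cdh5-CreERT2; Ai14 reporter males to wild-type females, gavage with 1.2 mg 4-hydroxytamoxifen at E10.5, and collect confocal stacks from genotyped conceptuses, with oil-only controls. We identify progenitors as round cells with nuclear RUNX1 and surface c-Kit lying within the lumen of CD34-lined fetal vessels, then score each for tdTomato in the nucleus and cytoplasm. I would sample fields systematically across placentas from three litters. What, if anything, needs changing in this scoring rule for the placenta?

Let's see what could make a cell count wrongly once your rule moves from embryo to placenta. The obvious newcomer is maternal blood. Because Cre and the reporter come from the father, maternal cells cannot express tdTomato, but maternal progenitors could dilute your denominator. They circulate in trophoblast-lined spaces, though, and you require cells to lie inside CD34-lined fetal vessels, which excludes them.

Then there is c-Kit, which is also found on some trophoblast and endothelial cells. That would be troublesome if it were your only marker, but an impostor would also have to be round, have nuclear RUNX1 and sit in the fetal lumen. Trophoblast and flat endothelium fail that combination, while maturing nucleated red cells should fail the c-Kit requirement.

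Could a real but unlabelled progenitor look positive? It might be pressed against brightly labelled endothelium, whose thin cytoplasm could give it a red rim. However, Ai14 tdTomato fills the nucleus as well as the cytoplasm, and you are scoring both in confocal stacks, with RUNX1 marking the nucleus. That lets you distinguish a filled cell from a neighbour's edge. Blood autofluorescence and recombination without induction could also give red cells, but both would appear in your oil-only controls.

What about misleading negatives? Genotyping removes conceptuses lacking Cre or the reporter, and two days is ample for tdTomato to accumulate after recombination. A single dose may label only some Cdh5-expressing cells, which would matter if you wanted the total fraction descended from endothelium, but you are asking how many carry the label. Likewise, a progenitor could have been labelled in the yolk sac or aorta and then travelled here, but you have explicitly included every site of origin.

That leaves uneven sampling, since progenitors can cluster and induction can vary between pregnancies. Systematic fields keep you from favouring striking clusters, and three litters will give you a view of that variation.

So I see nothing in the scoring rule that needs changing. Go ahead as planned, and you will have an estimate of the percentage of RUNX1-positive, c-Kit-positive progenitors in fetal labyrinth vessels that carry the label from an E10.5 pulse.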